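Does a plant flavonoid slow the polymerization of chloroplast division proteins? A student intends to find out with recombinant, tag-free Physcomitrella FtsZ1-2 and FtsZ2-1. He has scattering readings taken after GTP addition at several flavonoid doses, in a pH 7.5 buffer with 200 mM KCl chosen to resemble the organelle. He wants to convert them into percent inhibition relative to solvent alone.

Each reading is approximately S = background + filaments + aggregates. A treated-to-control ratio reflects assembly only after isolating the filament term. Both moss proteins aggregate near neutral pH and at raised salt, so his stroma-like buffer inflates the last term while starving the middle one. Subtraction cannot restore missing filaments.

He should remeasure in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, excluding sodium. With ΔS = S(with GTP) − S(without), percent inhibition is 100 × (1 − ΔS_treated/ΔS_solvent). He must also check that the flavonoid survives pH 10.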